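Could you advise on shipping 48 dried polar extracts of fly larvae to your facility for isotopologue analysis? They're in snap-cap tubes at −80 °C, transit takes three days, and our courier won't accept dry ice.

Send them without dry ice, sealed with desiccant in an insulated box with frozen gel packs. Thoroughly dried extracts generally tolerate three days well for amino acids and most TCA cycle acids, even once the packs thaw. Modest losses also tend to reduce signal without changing isotopologue ratios.

Moisture is the main risk. Let the tubes reach room temperature in a sealed bag before opening any, and redry any that look wet without heat. Secure the caps with Parafilm or cap locks, put the tubes in a divided cryobox, and double-bag it with silica gel. Pack just before collection.

Dispatch on a Monday, avoiding holidays, and confirm the delivery date beforehand so they can go straight back to −80 °C. Include extraction blanks, unlabelled controls and a sample sheet giving the tracer, extraction solvent, larval number or mass, and target metabolites. Email that sheet with the tracking number, and keep any spare aliquots.

If you need labile compounds such as NAD(P)H, acyl-CoAs, nucleotide triphosphates, reduced glutathione or keto acids, use a specialist dry ice courier or a liquid nitrogen dry shipper, checking acceptance first. If you're unsure about a target and the samples are irreplaceable, send a spare extract ahead to confirm that it still gives enough signal.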